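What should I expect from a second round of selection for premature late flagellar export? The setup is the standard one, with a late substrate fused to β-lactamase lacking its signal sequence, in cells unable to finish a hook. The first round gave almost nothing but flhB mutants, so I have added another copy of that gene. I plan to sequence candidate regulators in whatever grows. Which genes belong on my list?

Put secY and fliQ at the top, followed by fliP and fliR. A list of regulators leaves out all four.

Removing your commonest class exposes rare ways of surviving. One is a prl mutation in secY, which lets Sec translocate your reporter with no signal sequence and no change to the fusion. So before sequencing, disable flagellar export in each survivor, for example with a fliP deletion. Anything still resistant needs checking for secY alleles or an acquired signal peptide. Budget for about half, though the evidence is slim and species may differ. With Flk intact, the share may be higher, because pore mutants appear to need its absence.

Those pore mutants are the other surprise. A partly working pore seems to hold FliK long enough to switch FlhB without any rod or hook. Among survivors that need flagellar export, test a fliK deletion and, if flk is missing, its restoration. Either should shut a pore mutant down, so do not take FliK dependence as proof of a longer structure. If your strain retains rod genes, check those too.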